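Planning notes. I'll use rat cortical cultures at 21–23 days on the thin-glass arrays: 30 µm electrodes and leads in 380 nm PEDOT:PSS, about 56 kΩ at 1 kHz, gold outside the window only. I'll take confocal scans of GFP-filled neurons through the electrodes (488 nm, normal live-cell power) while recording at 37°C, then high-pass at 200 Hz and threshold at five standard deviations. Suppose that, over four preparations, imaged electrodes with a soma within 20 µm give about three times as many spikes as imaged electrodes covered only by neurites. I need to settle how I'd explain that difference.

Your signal begins as membrane current, spreads through the medium and is averaged over the 30 µm electrode. The soma and axon initial segment produce comparatively large extracellular voltages that fall steeply with distance, while thin neurites produce much smaller ones. Your 56 kΩ electrodes and 200 Hz filter should pass both, but the threshold leaves many neurite spikes behind.

The laser could add false events or raise the noise and hence the threshold. To create your difference, it would have to act much more strongly on one group. Both groups are imaged, PEDOT:PSS gives weak photoartefacts at ordinary imaging power, and the gold lies outside the window. Slow thermal drift is also filtered out. This is an unlikely explanation, and comparing with laser-off stretches would readily confirm that.

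Light-driven firing is similarly unlikely, since GFP is not a light-gated channel and heating should be slight at normal live-cell power.

I would explain the threefold difference as better spike detection near somata, where larger signals cross the five-standard-deviation threshold more often. You should see larger amplitudes on those electrodes too. Describe it as detected spikes per electrode, since it does not show that those neurons fire three times faster.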